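Measuring the area held by slow-growing cells in a developing fly wing is meant to show how badly they lose to normal neighbours. Yet these Minute cells cover less ground in males, and nobody knows why. A sample that happens to be rich in males can thus suggest fiercer competition. More generally, a shift in a sample's membership can imitate a biological effect.

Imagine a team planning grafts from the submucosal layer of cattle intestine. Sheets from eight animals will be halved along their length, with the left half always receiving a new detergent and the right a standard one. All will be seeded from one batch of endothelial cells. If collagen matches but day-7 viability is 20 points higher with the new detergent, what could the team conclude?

Each treatment draws on its own part of the specimen, so any standing difference between parts travels into the result. Side could act as sex does in the flies, without any shared mechanism. A more hospitable left side would flatter the new detergent, and the team could conclude only that one combination of side and detergent did better.

In pigs, jejunal submucosa has adjacent smooth and wrinkled regions with similar collagen, yet viability is some 40 points higher on smooth tissue, enough to invert a ranking. Cattle may or may not share this pattern. The team should record textures, randomize both detergents within each region or side, and compare regions under one detergent. Any claim of superiority should rest on day-7 differences within regions, across animals.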